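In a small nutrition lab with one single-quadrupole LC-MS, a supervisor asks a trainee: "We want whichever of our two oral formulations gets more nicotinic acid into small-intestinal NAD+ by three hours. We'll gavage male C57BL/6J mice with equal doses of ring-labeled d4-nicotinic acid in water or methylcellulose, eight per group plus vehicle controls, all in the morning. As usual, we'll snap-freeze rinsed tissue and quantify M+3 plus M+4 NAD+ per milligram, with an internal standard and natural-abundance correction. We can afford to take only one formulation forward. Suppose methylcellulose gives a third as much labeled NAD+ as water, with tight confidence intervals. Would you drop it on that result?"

Let's start in the stomach, where viscous methylcellulose could slow emptying and absorption. Its labeled NAD+ might then peak later, but we have chosen delivery by three hours as our criterion, so a delay is a fair reason to lose. Unabsorbed nicotinic acid is largely rinsed away, and any residue has the wrong mass to count as NAD+.

Inside the tissue, the ring passes through the Preiss-Handler pathway to give M+4 NAD+. Redox cycling exchanges the deuterium at carbon 4, producing M+3. That would mislead us if we counted only M+4, but the other three deuteriums stay put and we sum both species. Some label may reach the liver and return as nicotinamide, yet the resulting intestinal NAD+ still came from our dose. Some will sit in NADH or NADP, or be released by NAD+ consumption, but NAD+ is the pool we want, and an inert thickener is very unlikely to shift the redox balance enough to hide two thirds of it.

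At harvest, snap-freezing limits degradation, and the internal standard covers recovery and ion suppression. Because we measure labeled amount per milligram, a difference in the unlabeled pool cannot dilute our answer. Sex, strain, dose and time of day are matched.

The single quadrupole cannot distinguish ions of the same nominal mass, so we should ask what else lands in our channels. Natural isotopes of unlabeled NAD+ are corrected for, and the vehicle controls reveal endogenous background, including any from NADH. The labeled precursor, d4-NAAD, falls at M+5 relative to unlabeled NAD+, while labeled NADH falls at M+5 and M+6. None offers a credible source of a threefold gap.

With tight intervals from eight mice per group, there is little risk that we would be discarding the better formulation for our stated goal. We drop methylcellulose and take water forward.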